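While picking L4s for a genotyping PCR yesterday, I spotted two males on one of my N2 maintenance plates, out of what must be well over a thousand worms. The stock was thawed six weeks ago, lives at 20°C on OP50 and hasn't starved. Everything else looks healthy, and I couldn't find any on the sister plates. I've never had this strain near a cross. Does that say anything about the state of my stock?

No, your stock sounds fine. N2 hermaphrodites produce males spontaneously at about 0.1 to 0.2%, through occasional X chromosome nondisjunction during meiosis, so two in over a thousand is just what you'd expect. At that frequency, spotting none on the sister plates is unremarkable too.

Carry on with your PCR and keep passaging from L4 hermaphrodites, which won't have mated yet. If you chunk that plate or pick adults from it, you may see a temporary burst of males, because half of a mated hermaphrodite's cross progeny are male. There's no need to rethaw.

If you have crosses coming up, put those two on a small spot of OP50 with a couple of L4 hermaphrodites to start a male stock.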